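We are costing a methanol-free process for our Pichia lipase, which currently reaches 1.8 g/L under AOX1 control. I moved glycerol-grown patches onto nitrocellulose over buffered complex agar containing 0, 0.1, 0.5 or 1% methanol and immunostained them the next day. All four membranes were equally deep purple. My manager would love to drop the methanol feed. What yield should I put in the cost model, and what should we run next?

Leave the methanol-free yield unfilled until you have measured it in liquid. Those membranes cannot justify carrying over 1.8 g/L. With such a productive strain, a small fraction of induced output may give maximum color. The likely reason is that AOX1 becomes partly active off glycerol, while the membrane collects lipase all night and the amplified stain reaches its ceiling. That explanation is unproven, and the plate behavior does not predict fermenter yield.

Grow replicate cultures on glycerol, wash them and resuspend at matched density in your production medium with and without methanol. Keep the methanol-free flasks in a separate incubator, and include an empty-vector strain as the negative control. Harvest together and run twofold serial dilutions of the supernatants on a Western blot.

Compare only bands that fade with dilution. At matching intensity, relative yield equals the uninduced dilution factor divided by the induced dilution factor. Use that ratio to decide whether a methanol-free fermenter run is worthwhile, and retain the feed in the budget until that run supports removing it.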